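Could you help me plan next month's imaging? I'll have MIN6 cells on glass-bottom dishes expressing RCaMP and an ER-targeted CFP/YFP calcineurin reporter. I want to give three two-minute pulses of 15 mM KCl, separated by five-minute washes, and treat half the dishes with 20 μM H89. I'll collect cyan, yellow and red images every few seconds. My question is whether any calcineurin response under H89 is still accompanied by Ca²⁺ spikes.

Build a second Ca²⁺ indicator into the experiment from the start. Under your conditions, H89 abolishes the RCaMP response while spikes continue and the ER calcineurin reporter climbs in steps. Your present design would make that climb look Ca²⁺-independent. The high-affinity indicator YC-Nano50 still shows those spikes, so use it for the scoring.

On transfection day, split one batch of cells into two sets. Give the first RCaMP and your calcineurin reporter. Give the second RCaMP and YC-Nano50. The sets must be separate because YC-Nano50 and the reporter both use CFP and YFP.

On imaging day, divide each set between vehicle and 20 μM H89. Run all four groups through your three KCl pulses with the same timing and exchange volumes. In treated dishes, put H89 on before the first pulse and restore it after every washout. Also record some exchanges with buffer containing no added KCl, since changing the solution can itself shift a trace.

Start the analysis with the vehicle dishes from the second set, and confirm that RCaMP and the YC-Nano50 yellow-to-cyan ratio both follow the pulses. Then score YC-Nano50 in vehicle and H89. A spike is a rise that is timed to a pulse, comes back down, and is larger than the rises from buffer exchanges.

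Should both indicators stay flat in H89, make sure YC-Nano50 is not saturated at rest before you report no detectable spikes. A sensor that is already full cannot rise further.

The outcome to expect is a responding YC-Nano50 trace beside a flat red one. Don't estimate spike size from that contrast, because the sensors differ in design as well as affinity. Show those traces next to your calcineurin data and state that spikes persist under H89 in identically stimulated parallel cells.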